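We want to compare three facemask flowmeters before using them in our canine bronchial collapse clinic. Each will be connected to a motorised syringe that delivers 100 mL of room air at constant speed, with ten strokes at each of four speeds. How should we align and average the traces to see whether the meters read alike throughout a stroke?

The usual method is to line traces up by delivered volume, and the thing to ask is whether that would squeeze anything out of view. It does so when the rate varies enough that a long interval contributes little volume. Your patients are an example: severe collapse can give a rapid exhalation and then a drawn-out tail, inconspicuous on a loop and measurable on flow-time and volume-time plots.

Your syringe has no such interval. At constant speed, every tenth of the volume takes a tenth of the time, so the two axes carry the same information.

Go ahead with volume. Interpolate each stroke at equal steps, such as every 2 mL, and average the ten strokes for each meter and speed. Then overlay the three flow-volume curves and compare each with the syringe's set flow.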